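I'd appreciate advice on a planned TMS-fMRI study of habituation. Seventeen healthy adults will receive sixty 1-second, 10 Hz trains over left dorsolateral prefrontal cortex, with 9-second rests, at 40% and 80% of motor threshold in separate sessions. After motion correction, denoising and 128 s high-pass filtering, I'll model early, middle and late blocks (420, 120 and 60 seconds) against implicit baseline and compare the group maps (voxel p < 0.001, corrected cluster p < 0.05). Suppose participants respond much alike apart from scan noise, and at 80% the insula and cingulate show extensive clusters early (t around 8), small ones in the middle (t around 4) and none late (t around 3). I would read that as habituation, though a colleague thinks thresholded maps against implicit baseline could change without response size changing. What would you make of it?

A t value is response size divided by its standard error. When participants respond alike, that error comes mainly from scan noise and shrinks roughly with the square root of the number of trains. Your blocks contain 42, 12 and 6 trains.

A perfectly constant response giving t = 8 early would therefore give about 8 × √(12/42) = 4.3 in the middle and 8 × √(6/42) = 3.0 late. With 16 degrees of freedom, your one-sided voxel threshold is about 3.7, so you would see extensive clusters, then small ones, then none.

Your colleague is right. Those are almost exactly your numbers, so the maps would give no evidence of habituation and would fit a steady response well.

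Compare response amplitudes directly. Model each train and test a linear or exponential trend over train number, or contrast early with late estimates across three equal blocks of 20 trains. Plot those estimates with confidence intervals in independently defined insula and cingulate regions. A reliable decline there would support habituation.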